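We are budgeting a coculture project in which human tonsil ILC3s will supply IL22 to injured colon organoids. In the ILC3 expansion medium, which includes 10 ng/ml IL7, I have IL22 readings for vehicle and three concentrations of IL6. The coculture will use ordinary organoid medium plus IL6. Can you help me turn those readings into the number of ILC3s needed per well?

Scaling directly from those readings could leave your organoids short of IL22. They describe IL6 acting alongside IL7, which ordinary organoid medium lacks. IL7 may enhance induction without raising the vehicle reading, so background correction cannot remove its help. This is documented in a mouse lymphoma line and needs checking in tonsil cells.

First, wash some ILC3s and divide them between organoid medium with and without IL7. Test vehicle, your three IL6 concentrations and a 10 ng/ml IL23 control in each. Collect supernatants and viable counts after a day, and repeat with other donors.

Compare the rise over the matching vehicle in the two media, both as totals and per surviving cell. Falling counts or a lost IL23 response would point toward deprivation as a cause of any gap.

For your budget, divide the IL22 amount needed over that interval by the yield per seeded cell in the medium you will actually use. If adequate output requires IL7, include it in the coculture and attribute the induction to the combination.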